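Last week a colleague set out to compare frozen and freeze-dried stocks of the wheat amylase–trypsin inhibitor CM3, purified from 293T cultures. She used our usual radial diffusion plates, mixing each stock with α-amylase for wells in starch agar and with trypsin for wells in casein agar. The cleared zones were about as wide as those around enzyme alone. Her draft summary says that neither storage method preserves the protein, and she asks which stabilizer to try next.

The plates do not establish any storage loss, because fresh protein might give identical zones. Recombinant CM3 from human cells can lack both namesake activities from the outset, as can 0.19, CM1 and CM3 from Pichia. That holds whether the reaction is read in agar or in a cuvette, and it does not prove misfolding.

Before screening stabilizers, she should change the target to α-glucosidase, the best-supported choice for human-cell CM3. The support is narrow, so she must first see dose-dependent inhibition with a fresh preparation, alongside acarbose as a positive control and a mock purification as a negative one. A flat response calls for another enzyme source.

She should remove glycerol and sugar protectants, preincubate CM3 dilutions with yeast α-glucosidase for 10–15 minutes at 37 °C and pH 6.8, and add p-nitrophenyl-α-D-glucopyranoside near or below Km. Blank-corrected slopes at 405 nm, relative to matched buffer, give the inhibition curves. She can then store that preparation both ways and report 100 × IC50(fresh) / IC50(stored).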